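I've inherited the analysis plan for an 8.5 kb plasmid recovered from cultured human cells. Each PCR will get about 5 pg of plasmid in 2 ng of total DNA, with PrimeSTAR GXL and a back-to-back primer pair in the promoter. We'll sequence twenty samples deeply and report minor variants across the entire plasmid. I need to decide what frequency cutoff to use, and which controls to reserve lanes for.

Scarce template would be most people's first worry, but 5 pg is ample when less than a picogram can suffice amid cellular DNA. The harder issue is that we promise results for the very stretch we prime from. A cutoff separates real variation from noise only where the reads descend from the sample. Under a primer they descend from the oligo, and no threshold can restore what was replaced. About 50 promoter bases would be reported as clean, with excellent depth, without ever having been examined.

So the primers must change before I settle the statistics. I'd have guessed that a close inward pair would spend the whole reaction on its little amplicon. In fact, with GXL and circles of 8-11 kb, it also delivers the full circle plus the overlap, only slightly less well than an outward pair. The cause isn't known, but that product contains each primer site internally.

I'll order facing primers in unique sequence, with 5′ ends about 130 bp apart and roughly 85 bp between their 3′ ends, and purify the 8.63 kb band. A clonal plasmid control will go through the same steps. If its errors stay below 0.3% using bases above Q30, I'll adopt a 0.5% cutoff. At each primer site I'll count only reads reaching past that primer's 5′ end. Since the short product might carry oligo sequence into those internal copies, I'll confirm any mixed calls there with a separate amplicon.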